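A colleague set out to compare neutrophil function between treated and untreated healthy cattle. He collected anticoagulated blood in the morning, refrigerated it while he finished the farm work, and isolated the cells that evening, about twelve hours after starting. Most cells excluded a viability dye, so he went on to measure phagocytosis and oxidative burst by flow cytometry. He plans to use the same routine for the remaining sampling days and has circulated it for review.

The routine should change before the next visit, because refrigeration does not keep neutrophils healthy until evening. After twelve hours, he should expect a third or more to be apoptotic and oxidative burst to be depressed. Choosing ACD over EDTA would not help. His dye check missed the problem because early apoptotic cells have intact membranes.

He should start isolation no later than three hours after bleeding the first animal. The time available for bleeding is three hours minus packing, travel, handover and a safety margin. If he must remain at the farm, he needs a driver or an on-site isolation bench. Large groups should be split into batches, with delays recorded and balanced across treatments.

For viability, he should use a granulocyte marker with annexin V and propidium iodide, gate out only debris, and divide double-negative neutrophils by all neutrophils.

Three hours is a practical limit supported by limited data. He can test his schedule with paired tubes processed immediately and at the longest delay, counting how many reach 80% viability. The evening results should not be pooled with the new ones.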